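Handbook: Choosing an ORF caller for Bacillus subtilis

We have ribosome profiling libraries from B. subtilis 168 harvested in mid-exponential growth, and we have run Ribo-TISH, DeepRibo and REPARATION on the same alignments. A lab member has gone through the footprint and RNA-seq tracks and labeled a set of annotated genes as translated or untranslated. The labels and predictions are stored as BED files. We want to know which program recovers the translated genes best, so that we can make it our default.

Settle what "recovered" means first, because that choice can change sensitivity as much as tenfold. On bacterial data, Ribo-TISH often reports short fragments nested within genes. Accepting any overlap credits these as whole genes. So does matching stop codons, since even a tiny in-frame fragment ends where its gene ends.

1. Prepare coding-region coordinates with strands. Including untranslated flanks would distort the overlap fractions.

2. Require a single prediction to cover at least 70% of the gene, with the gene also covering at least 70% of that prediction. For each caller, run:

   `bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

   The `-f 0.7` option excludes fragments, `-r` excludes overlong calls, `-s` requires the same strand, and `-u` counts each gene once. Divide by the number of translated genes to obtain sensitivity.

3. Rerun with `-f 0.01` and `-f 0.9`. The first asks whether anything was called at the locus, and the second demands nearly the right length. Report all three, leading with 70%, which tolerates moderate disagreement over starts. That cutoff is a convention and has not been shown to be optimal.

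4. Compare the three values. If they are close, predicted lengths are probably about right. If they fall sharply, open genes that pass only at 1% in a genome browser to distinguish nested fragments from overlapping neighbors.

5. Add a shared-stop requirement when reading frame matters, because overlap does not check frame.

6. Score the untranslated genes by the same rule. The fraction left unmatched is specificity, which exposes a caller that achieves high sensitivity by calling nearly everything. Leave predictions outside labeled genes unscored, since their status is unknown.

7. Limit your conclusions to gene recovery. Exact starts and real internal ORFs need further evidence, such as initiation-site profiling.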